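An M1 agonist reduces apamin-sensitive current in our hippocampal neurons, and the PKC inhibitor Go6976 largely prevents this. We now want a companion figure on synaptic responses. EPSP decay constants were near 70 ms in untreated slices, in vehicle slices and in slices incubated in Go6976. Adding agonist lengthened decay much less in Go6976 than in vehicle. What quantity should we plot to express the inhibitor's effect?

Write baseline decay as τ₀ + d, where d is the inhibitor's own contribution. The agonist adds a, giving the ratio R = 1 + a/(τ₀ + d).

CK2 inhibitors can make d large independently of SK, enlarging the denominator and leaving little room for a. R then approaches 1 despite continuing SK inhibition.

Here all baselines match, so d is effectively zero and R − 1 = a/τ₀. Plot R per cell and compare groups as usual. Inhibitor effects vary between labs, so confirm matching baselines in future batches.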